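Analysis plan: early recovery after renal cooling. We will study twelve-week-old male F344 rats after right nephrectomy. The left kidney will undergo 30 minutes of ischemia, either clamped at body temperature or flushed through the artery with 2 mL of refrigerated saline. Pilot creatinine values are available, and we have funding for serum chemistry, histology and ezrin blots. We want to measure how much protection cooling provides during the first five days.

The cooled kidneys will spend their ischemia filled with saline. That can injure them more, and for longer, than warm clamping, which is mild at 30 minutes. Two groups alone would confuse cooling with fluid.

We will therefore test saline and histidine-tryptophan-ketoglutarate (HTK) preservation solution, each at 4 and 15 °C. Controls will be sham, clamp-only, and vessel repair without flushing, with ischemic times matched. We expect similar harm from saline at both temperatures and the least flush injury from 4 °C HTK.

Each group needs about 16(s/d)² + 1 rats, plus losses and early harvests, where d is the pilot's day 1 creatinine difference and s its standard deviation (80% power, two-sided α = 0.05).

We will measure creatinine and urea at baseline and on days 1, 3 and 5, scoring necrosis on those postoperative days. Ezrin will be normalized to protein disulfide isomerase and referenced to the removed kidney. Shams should stay normal, and clamp-only rats should be improving by day 3.

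Findings vary between laboratories, so these comparisons will check the effect locally.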